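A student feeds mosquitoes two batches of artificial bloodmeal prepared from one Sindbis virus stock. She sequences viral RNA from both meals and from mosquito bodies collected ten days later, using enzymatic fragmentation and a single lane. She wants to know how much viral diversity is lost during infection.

**What should she check first?**

She should compare all twelve substitution types across meals and bodies at matched depth, in genome orientation, separating G>U from C>A.

**Why isn't identical processing enough?**

Blood may oxidize guanine before fragmentation, creating rare G>U calls that pass quality filters. One batch's diversity can be inflated severalfold, exaggerating the loss. Oxidation remains an inference from limited evidence, so her spectra must decide.

**What if only one meal shows excess G>U?**

She should use the other as her baseline and recalculate every sample's diversity with and without G>U.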